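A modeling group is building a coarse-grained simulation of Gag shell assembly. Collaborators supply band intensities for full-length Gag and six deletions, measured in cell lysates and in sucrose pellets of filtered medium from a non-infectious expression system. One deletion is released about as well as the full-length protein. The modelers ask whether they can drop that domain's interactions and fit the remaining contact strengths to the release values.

**1. What would that simplification assume?**

It would assume that the pelleted mutant is in shells. Yet Gag that builds no recognizable shells can pellet strongly, perhaps on membrane fragments. The value 100 × (mutant pellet/lysate) / (full-length pellet/lysate) measures only pelletable release, so the fit could score an assembly failure as a success.

**2. What should the modelers request before fitting?**

They need thin-section electron micrographs of producer cells fixed at around 48 hours, from independent transfections with full-length and empty-vector controls. These must include the well-released deletion and cover membrane, cytoplasm and extracellular space. If bands and sections disagree, the pellet needs imaging too. Too little evidence exists to predict which bands will mislead.

**3. How do the images decide the model?**

Round buds and free shells resembling the roughly 100 nm controls make the simplification reasonable to try. If only dense patches appear, they should keep the domain and exclude that release value from the fit. They still cannot infer essential contacts, because the deletion might simply misfold.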